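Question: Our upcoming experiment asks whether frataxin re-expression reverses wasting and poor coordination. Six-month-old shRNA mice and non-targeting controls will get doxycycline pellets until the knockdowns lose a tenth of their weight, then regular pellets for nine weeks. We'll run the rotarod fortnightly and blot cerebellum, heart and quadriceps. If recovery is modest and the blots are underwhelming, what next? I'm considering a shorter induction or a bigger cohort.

Best answer: Both ideas preserve an awkward coupling, in which the animals can only get their protein back by coming off a medication. If illness has made that medication harder to bear, they will improve for a reason unrelated to re-expression. More animals just measure the combined effect more precisely.

Doxycycline interferes with the mitochondrion's own protein synthesis. Your non-targeting mice probably cope, whereas the knockdowns may not. So even a modest recovery could overstate what frataxin achieved, especially since heart and muscle levels can stay low for weeks after withdrawal. Different groups get different results, and the drug's role isn't established, so find out whether it applies to you.

Spend the next cohort on restoring frataxin in mice that stay on the same medicated pellets. Use an AAV that reaches the affected cells and carries an shRNA-resistant cDNA. Find a dose giving close to normal expression first, because excess in the heart can be lethal. Then randomize impaired mice to vector or empty vector, with a regular-pellet group for comparison, and follow them for about twelve weeks, blotting early as well as late.

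A benefit from the vector would implicate frataxin. If there is none, examine delivery, overexpression toxicity and prior neuron loss before attributing the withdrawal group's gains to drug relief.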